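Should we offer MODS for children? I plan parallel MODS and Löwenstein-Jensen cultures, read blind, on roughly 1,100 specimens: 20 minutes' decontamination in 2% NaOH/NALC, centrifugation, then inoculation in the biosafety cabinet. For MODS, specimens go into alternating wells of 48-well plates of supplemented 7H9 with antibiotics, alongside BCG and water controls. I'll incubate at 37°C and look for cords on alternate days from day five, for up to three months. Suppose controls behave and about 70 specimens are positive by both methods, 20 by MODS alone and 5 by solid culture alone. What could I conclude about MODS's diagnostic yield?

The comparison rests on the 25 discordant specimens. MODS detects 90 of the 95 positives, about 95%, while Löwenstein-Jensen detects 75, about 79%. A split of 20 against 5 gives an exact McNemar p of about 0.004, treating specimens as independent.

Transfer from BCG or a strongly positive specimen could create MODS-only positives, since liquid medium grows tiny inocula and BCG also cords. About six of the twenty would have to be false to remove conventional significance, and fifteen to erase the advantage. Alternating wells, cabinet inoculation and microscopy through closed plates all limit transfer, and children's specimens usually contain few bacilli to spread. Clean water controls throughout the study cannot exclude an occasional event, but they argue against contamination on the scale needed to explain the gain. Existing plate maps can show whether MODS-only positives cluster beside positive wells.

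Some nontuberculous mycobacteria also form cords, but they are unlikely to account for fifteen extra detections, and routine identification of the isolates would settle that. Meanwhile, a true advantage is expected, because broth generally recovers sparse, alkali-stressed bacilli better than egg medium does.

The results would support a higher diagnostic yield for MODS: 8.2% of specimens against 6.8%, a gain of about 1.4 percentage points (roughly 0.5–2.2 at 95% confidence), or 20% more positive specimens. That supports offering MODS for children, with solid culture retained where affordable because it found five that MODS missed. The 95% figure is sensitivity among culture-positive specimens, so a negative result cannot exclude childhood tuberculosis. Where children supply several specimens, the gain should also be reported per child.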